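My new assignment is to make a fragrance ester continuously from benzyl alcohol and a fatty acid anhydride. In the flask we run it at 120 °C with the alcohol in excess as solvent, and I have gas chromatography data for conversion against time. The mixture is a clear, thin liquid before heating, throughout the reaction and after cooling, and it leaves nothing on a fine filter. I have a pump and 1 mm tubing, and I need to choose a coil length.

Hot benzyl alcohol in narrow tubing reminds me of oxide nanoparticle synthesis, where solids clog the line and a boiling water carrier helps keep it open. Here everything stays dissolved, even when cold, so there is nothing to sweep out. Water would only consume anhydride and make the timing uncertain. I will pump the mixture as a single phase. I will take the required time t from my conversion data, calculate L = Qt/(πr²) for flow Q and inner radius r, and confirm conversion at the outlet by chromatography.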